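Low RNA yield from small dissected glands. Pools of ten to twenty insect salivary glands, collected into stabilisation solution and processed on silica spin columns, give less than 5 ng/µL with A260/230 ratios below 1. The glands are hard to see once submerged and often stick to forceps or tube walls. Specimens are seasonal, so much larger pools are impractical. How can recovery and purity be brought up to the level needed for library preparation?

Dissect straight into lysis buffer and switch to a low-elution micro column. The main loss is probably glands that never reach the lysate, and carried-over stabilisation solution adds salt.

1. Dissect in cold PBS over a dark background and transfer each gland on a fine pin into 100 µL of guanidinium lysis buffer with reducing agent, in a low-bind tube. Check the pin under the microscope. If stabilisation solution is unavoidable, remove all of it before lysis.
2. Grind with a pestle in the same tube, then bring to the kit's volume. Lysates keep at −80°C, so you can pool across days.
3. Use a kit such as RNeasy Micro or PicoPure, with on-column DNase. Add an extra ethanol wash, spin dry and elute in 12 to 14 µL, passing the eluate through twice. Avoid poly(A) carrier, which interferes with oligo(dT) libraries.
4. Measure by high-sensitivity fluorometry and a Bioanalyzer Pico chip. A260/230 is unreliable at this concentration, so your existing samples may already be usable. Many insects have a split 28S rRNA, so judge the trace rather than the RIN.

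If recovery stays poor, try TRIzol with glycogen, comparing methods on a non-seasonal insect first. You need not reach standard input amounts, because low-input kits such as SMART-Seq work well with 1 to 10 ng in total. Use the same method for every pool.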